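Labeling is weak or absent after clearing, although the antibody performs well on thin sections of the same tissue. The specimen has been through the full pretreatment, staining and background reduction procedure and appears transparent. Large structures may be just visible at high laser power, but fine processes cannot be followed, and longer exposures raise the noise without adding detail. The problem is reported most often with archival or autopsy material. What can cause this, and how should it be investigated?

The first suspect is the background reduction step, especially if it came after staining, as is usual for thin sections. Copper sulfate and Sudan Black, often used against lipofuscin in human tissue, can suppress specific fluorescence too, and fine processes disappear first. Transparency says nothing about label survival.

The causes to consider, in order, are:

1. The quencher has dimmed the label, and washing may not restore it. Omit it in lightly pigmented tissue. Otherwise, for solvent-cleared paraffin blocks, apply copper after bleaching and before any antibody: 10 mM in 50 mM ammonium acetate, pH 5, for three hours in darkness, then two one-hour PBS washes and one overnight. Pigment stays dim through weeks of processing. Results vary between labs, so check this on spare tissue.
2. Prolonged fixation has masked epitopes or restricted penetration. Try antigen retrieval (10 to 30% formic acid for three hours, since heated citrate can destroy thick blocks), slices of 1 mm or less, and longer antibody incubations.
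3. Methanol or peroxide pretreatment has damaged the epitope. Use a methanol-free protocol or another antibody.

To distinguish them, stain thin sections from the same block with and without pretreatment, then image them before and after quenching at identical settings. Also clear thick pieces quenched before staining, afterward and not at all, since sections may tolerate a dose that cleared tissue does not. Compare signal relative to background, including a control without primary antibody. A bright rim around an empty core indicates poor penetration, while weak labeling only in long-fixed cases suggests masking.

If autofluorescence is still unacceptable, photobleach with white LEDs at 4°C before staining, use a far-red secondary, and record an unstained channel to identify lipofuscin. For heavily fixed material, serial thick sections remain the dependable fallback.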